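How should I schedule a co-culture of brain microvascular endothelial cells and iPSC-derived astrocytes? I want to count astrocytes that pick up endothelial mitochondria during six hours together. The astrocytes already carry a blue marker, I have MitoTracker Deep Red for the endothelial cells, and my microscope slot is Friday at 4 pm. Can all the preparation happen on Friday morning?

The usual routine is to stain, rinse and mix in one morning, but dye keeps seeping from freshly stained donors and makes astrocytes look positive without receiving any mitochondria. Stain early on Thursday instead. After a PBS rinse and five medium washes, keep the endothelial cells attached in dye-free medium for about 24 hours. That wait is what extra rinsing cannot replace. On Friday, harvest, wash the pellet twice, and mix at 10 am. The timing isn't widely validated, so include astrocytes separated from donors by a 0.4 µm insert, which should stay unlabeled.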